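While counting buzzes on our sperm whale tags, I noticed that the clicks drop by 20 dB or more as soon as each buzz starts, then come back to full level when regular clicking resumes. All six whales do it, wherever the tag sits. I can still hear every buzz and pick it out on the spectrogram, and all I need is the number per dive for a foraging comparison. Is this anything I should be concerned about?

No, that's normal. Sperm whales, like other toothed whales, turn their output down sharply when they switch to the rapid clicking of a buzz, and a drop of 20 dB or more is typical. Seeing it in all six animals, regardless of tag position, with full recovery afterwards, is just what you'd expect.

Since you can hear and see every buzz, your counts are unaffected. Keep using the same definition across whales, including a rule for whether two buzzes separated by a brief pause count as one. Report them as prey capture attempts per dive, since a buzz doesn't prove a catch, and carry on with your comparison.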